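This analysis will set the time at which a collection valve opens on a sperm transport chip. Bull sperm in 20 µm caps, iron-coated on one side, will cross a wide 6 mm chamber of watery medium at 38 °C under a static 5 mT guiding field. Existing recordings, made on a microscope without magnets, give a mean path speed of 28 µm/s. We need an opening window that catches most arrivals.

The window will be based on speeds measured in the working field. Existing recordings imply arrival after about 214 seconds, which could open the valve too late. A steering field can increase distance per beat at constant frequency, probably because the flagellum changes waveform when head yaw is restrained. Simulations with a prescribed beat miss most of this response.

For initial planning, we will use 1.6 × 28, or about 45 µm/s, giving roughly 134 seconds on a straight path. Because evidence for the multiplier is sparse, we will calibrate it.

We will film swimmers with the field on and off for three seconds at about 500 frames per second. Positions smoothed over 0.1 seconds will give speed v, and flagellar curvature will give frequency f. We will compare f and v/f separately, test reversibility in individual swimmers, and check empty caps for magnetic drift.

Since paths may be helical, each predicted arrival time will be 6,000 µm divided by that swimmer's field-on velocity toward the valve. The window will span the central 90% of those times.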